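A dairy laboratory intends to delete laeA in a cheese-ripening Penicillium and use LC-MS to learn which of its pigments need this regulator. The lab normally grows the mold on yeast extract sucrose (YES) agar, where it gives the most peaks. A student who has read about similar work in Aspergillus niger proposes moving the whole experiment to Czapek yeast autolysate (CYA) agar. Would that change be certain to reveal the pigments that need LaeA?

**1. What false conclusion could come from a quick comparison on YES?**

A pigment that persists in the mutant could be called independent of LaeA, although it needs LaeA on another medium. An unchanged peak shows only that the regulator is dispensable under the condition tested, and a high yield does not ensure sensitivity to a mutation. In laboratory A. niger of the N402 lineage, laeA mutants make little or none of several compounds on CYA but still make them on YES. Nobody knows why. For this Penicillium, such masking is a risk that has to be checked.

**2. Is moving to CYA certain to solve the problem?**

No. CYA exposes those losses in one A. niger lineage, and it cannot be assumed to do so in another species. It could also leave out pigments that the parent makes only on YES. The sensible default is two contrasting media, which costs only a few extra plates and injections.

**3. How should the lab run and interpret the experiment?**

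Grow parent and mutant in triplicate on both YES and CYA. Seven days at 25 °C in darkness is a reasonable starting point. Measure agar pH at harvest and take three plugs of about 0.6 cm² per plate. Extract with ethyl acetate, dichloromethane and methanol, dry, and redissolve in methanol for LC-MS.

For each pigment on each medium, divide the mean mutant peak area by the mean parent area, looking for gains as well as losses. If the ratios agree across media, routine work can continue on the more convenient one. Otherwise keep both and report them separately. Confirm clear losses by complementation. If pH differs between strains, repeat on buffered medium before claiming direct regulation.

Call a pigment independent only if it is unchanged on at least two contrasting media on which the parent makes it, and name those media in the claim.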